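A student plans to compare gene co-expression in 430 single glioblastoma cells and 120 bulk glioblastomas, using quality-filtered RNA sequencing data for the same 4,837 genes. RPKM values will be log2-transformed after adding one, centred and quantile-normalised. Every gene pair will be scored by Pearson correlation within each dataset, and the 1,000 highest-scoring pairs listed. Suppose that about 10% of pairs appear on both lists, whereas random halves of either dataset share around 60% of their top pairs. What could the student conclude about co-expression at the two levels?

The 4,837 genes give about 11.7 million pairs, so two unrelated lists of 1,000 would share roughly 0.1 pairs. An overlap of about 100 is far above chance. It is also far below the 600 or so shared by random halves, even though halving makes the estimates noisier. Sampling noise therefore cannot account for most of the disagreement.

Pearson correlation could miss curved or switch-like relationships. To change the reading, hundreds of pairs would have to be strongly linear at one level and equally strong but markedly non-linear at the other. Log transformation makes many multiplicative relationships approximately linear, and Pearson still scores most monotonic relationships highly. Another measure would reshuffle some pairs, but is unlikely to close a gap from 10% to 60%.

Single-cell detection failures could also favour abundant genes reproducibly, which split halves would not reveal. Quality filtering limits this without removing it, so it cautions against interpreting individual pairs. Substantial real differences are nevertheless expected, because bulk correlations reflect differences between patients and in cell composition, while single-cell correlations include cell-state variation that bulk samples average away.

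The student can conclude that the strongest co-expressed pairs are reasonably reproducible within each dataset but largely different between the two levels, with a small shared core. Bulk rankings are therefore a poor substitute for single-cell rankings in these data. The result does not establish the cause of each difference, or show that a pair missing from one list is uncorrelated at that level.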